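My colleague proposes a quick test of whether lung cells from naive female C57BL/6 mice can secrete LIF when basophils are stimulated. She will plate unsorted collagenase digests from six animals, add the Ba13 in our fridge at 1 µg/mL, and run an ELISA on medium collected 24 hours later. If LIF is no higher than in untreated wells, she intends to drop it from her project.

This plan could discard LIF for the wrong reason. Its chief weakness is the antibody. Such digests release LIF, IL-4 and oncostatin M in response to MAR-1 (anti-FcεRIα) at 1 µg/mL, yet stay at baseline with that much Ba13. The harvest is also too late, as the LIF rise seen at 3 hours is no longer evident against the higher background at 24.

She should change both, add isotype wells, and measure IL-4 to confirm activation. The antibody contrast does not hold in every lab, so her first digest should carry MAR-1 at 1 µg/mL alongside Ba13 at 1 µg/mL and a higher dose, all with matched isotypes. An IL-4 and LIF response at either Ba13 dose would justify using her existing stock. No response to anything would call for a look at basophil numbers, viability and the ELISA.

I recommend proceeding with MAR-1 and a 3-hour harvest, and keeping LIF in the project until it has been measured in demonstrably activated cultures.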